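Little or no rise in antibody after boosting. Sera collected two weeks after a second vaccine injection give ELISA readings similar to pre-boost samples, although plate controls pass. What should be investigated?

Check first whether the ELISA is saturated, because plate controls can pass while both samples sit at the top of the curve. Run paired sera on one plate in threefold dilutions from 1:100 to beyond 1:100,000, and compare midpoint titres. Include pre-immune serum and antigen-free wells, and confirm that the secondary detects IgG. If the curves separate, the boost worked.

If they overlap at high titre, the boost probably came too early, while the primary response was near its peak. Compare intervals of four and eight weeks, or lower the priming dose if it already gives a maximal response.

For a viral vector, the leading biological explanation is that antibodies from the first dose neutralised the second. Test pre-boost sera for vector neutralisation, and try boosting with adjuvanted protein or a different vector. A rise with protein but not the original vector supports this explanation.

If both samples are near pre-immune levels, suspect failed priming or the wrong coating antigen. Check dose calculations, storage, adjuvant and injection records, and test a known potent lot. Review the booster's handling even if priming worked.

Should all that look sound, bleed again at four weeks and measure avidity or neutralisation, plus T cells if relevant, since these can improve without a rise in binding titre.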